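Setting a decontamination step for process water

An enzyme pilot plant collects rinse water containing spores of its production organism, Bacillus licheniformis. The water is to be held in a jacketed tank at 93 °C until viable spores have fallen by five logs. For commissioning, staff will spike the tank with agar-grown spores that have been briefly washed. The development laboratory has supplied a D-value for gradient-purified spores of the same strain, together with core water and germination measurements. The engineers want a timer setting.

Five times the supplied D-value may be too short. Lightly washed Bacillus spores tolerate wet heat better than purified ones, particularly after growth on agar. This can occur within one harvest despite identical core water, calcium dipicolinate and germination. Purely as arithmetic, a true D-value 25 percent above the assumed one would turn five logs into four. No general multiplier is established, so the time must be measured at the purity used.

1. Define the challenge material. Write down how it was sporulated and every wash, sonication, gradient or preheating step.

2. Describe its cleanliness. Examine it for debris, clumps, vegetative cells and germinated spores. Centrifuge a suspension at an OD600 of 50 and estimate supernatant protein at 280 nm. Expect roughly 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washes and under 0.01 after a gradient. These figures cannot be converted into kill times.

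3. If cleanliness will vary, divide at least two independent harvests into crude and purified portions. Keep counts, cold storage and preheating equal.

4. Heat each preparation in the plant's rinse water at 93 °C and count survivors over time. Plot log10(N/N0), where N0 is the starting count, and read the time to −5. Use D = −1/slope and time = 5D only if the line is straight that far.

5. Take the longest time among the relevant preparations. Add the tank's heating lag and an allowance for differences between batches.

6. Confirm the setting at the tank's coldest point with that preparation, using enough spores to demonstrate five logs. Measure again whenever cleanup changes.

The evidence is limited to a few strains of other Bacillus species, mostly in dense aqueous suspension at 90–93 °C, and preheating may explain some of the gap. The paired portions will show whether it applies here. Protection by debris is unproven, breaking up clumps may not remove the difference, and the effect at autoclave temperatures is unknown.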